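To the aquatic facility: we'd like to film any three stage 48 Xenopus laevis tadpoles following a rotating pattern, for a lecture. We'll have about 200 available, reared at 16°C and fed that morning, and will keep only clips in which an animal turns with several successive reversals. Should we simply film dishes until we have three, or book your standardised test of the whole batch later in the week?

Chance circling is the obvious worry, but your repeated reversals deal with that. There is also the matter of recognising an ability only when its owner acts on it, which leaves some capable individuals undetected. Certain amino acid activating enzymes are missed in a similar way, probably because the usual assay also needs their reaction to run in reverse. Here, satiated tadpoles probably often swim too little to reveal that they see, which is why we withhold food for about 24 hours before estimating the fraction that follows.

That may well happen in your dishes, but it misleads only someone who interprets the nonresponders or reports a rate. You need three examples out of 200, and a resting neighbour can't make a good clip false. Take your first option: feed as usual, and film until you have three.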